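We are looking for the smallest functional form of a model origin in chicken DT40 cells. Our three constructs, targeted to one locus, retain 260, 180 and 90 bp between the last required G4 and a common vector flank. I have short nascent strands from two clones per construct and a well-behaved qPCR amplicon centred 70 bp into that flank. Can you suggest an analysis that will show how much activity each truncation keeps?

Most people would compare all three with that one amplicon, but it lies 330, 250 and 160 bp from the G4 in your constructs. You would be sampling different parts of a peak. Such a spread can inflate the shortest origin's signal roughly twofold, even with kilobase-long strands.

Match the distances instead. Count downstream along the G-rich strand from the G4's 3′ end, and place each amplicon midpoint 330 − L bp into the flank, where L is the retained length. Keep your pair for the longest construct, and design insert-specific pairs centred at 150 and 240 bp for the middle and shortest ones, within about 20 bp.

Calibrate each pair on genomic DNA from the same line. Report enrichment against a strong endogenous origin in the same preparation, accounting for copy number, and include a background site about 5 kb away.

The twofold estimate has little support, so do not divide by it. Run all three pairs on all six clones and plot signal against distance. Trust differences that persist at several matched distances, and avoid single-amplicon rankings if a profile moves or widens.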